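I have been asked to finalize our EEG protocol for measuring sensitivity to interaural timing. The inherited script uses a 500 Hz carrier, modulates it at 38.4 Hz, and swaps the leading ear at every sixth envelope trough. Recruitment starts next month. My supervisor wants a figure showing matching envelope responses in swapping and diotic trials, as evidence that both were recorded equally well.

I cannot assume that they will match. The swaps occur 6.4 times per second, so the response to them has a harmonic at precisely 38.4 Hz, whatever epoch length I choose. It may lift that peak, even though a lone swap can suppress it.

I will modulate at 76.8 Hz and swap at every twelfth trough, keeping the swap rate while moving the check to where harmonics are faint. Since the supporting evidence is limited, I will look for residual peaks at 70.4 and 83.2 Hz in pilot recordings.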